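A fluorescent protein that responds in a binding assay looks correctly labelled. But if its target cysteine is tied up in a disulfide, long incubation puts maleimide dye on amines instead. The probe glows, and is a different molecule from the one intended.

An oxygenase assay can mislead similarly. Routine extra iron can turn a peroxide product into an isomer of equal mass, probably by cleaving its oxygen–oxygen bond. Each procedure supports a second reaction whose product passes the usual test.

**Worked case**

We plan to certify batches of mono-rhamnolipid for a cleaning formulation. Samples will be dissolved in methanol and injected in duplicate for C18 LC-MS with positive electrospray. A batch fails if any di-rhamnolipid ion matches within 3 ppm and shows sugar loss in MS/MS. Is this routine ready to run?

Ionisation corresponds to the labelling bath or the iron supplement, and accurate mass to the reassuring test. Anything built in the source has a real formula and real fragments, so clean batches could fail.

The rule needs a retention requirement. Electrospray can apparently add rhamnose as well as remove it, probably by joining released sugar to intact mono-rhamnolipid. Run both standards, confirm that they separate, and see whether pure mono-rhamnolipid at the test concentration gives the heavier ion. Fail a batch for a separate peak at the di-rhamnolipid's retention time, normally earlier. Record a weak signal exactly beneath the mono-rhamnolipid as a suspected artifact, and never assume it is the parent.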